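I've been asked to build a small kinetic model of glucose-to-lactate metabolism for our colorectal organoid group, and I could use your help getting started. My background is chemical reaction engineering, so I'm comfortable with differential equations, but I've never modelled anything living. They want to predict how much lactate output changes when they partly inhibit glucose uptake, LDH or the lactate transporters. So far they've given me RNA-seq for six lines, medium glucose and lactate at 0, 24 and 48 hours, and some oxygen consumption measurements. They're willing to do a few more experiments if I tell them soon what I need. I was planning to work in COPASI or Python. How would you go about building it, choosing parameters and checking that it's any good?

I'd treat it as a two-compartment batch reactor in COPASI, with five steps: glucose uptake, lumped glycolysis, reversible LDH, reversible lactate transport and mitochondrial pyruvate oxidation. Conserve NAD plus NADH, and add a mitochondrial NADH sink, biomass growth and feedback on glycolysis, including steep inhibition as intracellular pH falls. LDH usually runs near equilibrium, so partial inhibition may do surprisingly little.

Start with export as J = P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out), where P is permeability, so accumulating lactate can offset partial inhibition. This compensation varies between cell types, so test whether added lactate at matched pH slows their glycolysis.

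Take Michaelis constants from SABIO-RK or BRENDA and equilibrium constants from eQuilibrator, then fit only the capacities and feedback terms. Use RNA-seq to choose isoforms, particularly MCT1 versus MCT4, since transcripts predict activity poorly.

Your current data constrain baseline fluxes but barely reveal what controls them. Ask now for inhibitor titrations against each target in two contrasting lines, with five doses in triplicate, measuring medium glucose, lactate and pH over about 16 hours, since early dips may recover, plus endpoint intracellular lactate and pH. You also need biomass, medium volumes, matrix-only blanks and some measure of actual target inhibition at each dose (P for the transporters). Get organoid diameters too, and check the Thiele modulus for oxygen.

Before fitting, check that lactate yield is below about two per glucose. Use multistart fitting and profile likelihoods, and predict with the whole ensemble of acceptable fits. Finally, test on a withheld inhibitor combination. If the model predicts that within experimental error and beats simply multiplying the single-drug responses, it is earning its keep.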